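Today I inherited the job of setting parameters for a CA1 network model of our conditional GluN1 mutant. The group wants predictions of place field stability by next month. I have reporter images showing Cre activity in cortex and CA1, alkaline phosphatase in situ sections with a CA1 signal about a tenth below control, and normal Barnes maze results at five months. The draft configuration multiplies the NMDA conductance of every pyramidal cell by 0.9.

That multiplier assumes both a linear stain and evenly shared loss. I can assume neither. Recombination happens in individual cells, dark neighbors probably obscure empty ones, and the maze may need only part of the population. Even half the neurons could lack currents, which would make a very different network.

The parameter I need is the fraction without synaptic NMDA responses. I will request spontaneous recordings from several five-month-old mutants and floxed controls, near −77 mV in magnesium-free bath with 15 µM glycine and GABA receptors blocked. Cells whose clear, fast events all vanish in 20 µM NBQX count as negative. Those retaining slow events sensitive to 50 µM D-AP5 count as positive, and essentially all controls must do so.

Using 3.84p(1−p)/d² with p = 0.5 and margin d = 0.2, I need about 24 independent cells, and more given clustering within mice. I will zero the synaptic NMDA conductance in the measured fraction and rerun across its confidence interval. Meanwhile I will sweep widely, since one half is only a thinly supported possibility.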